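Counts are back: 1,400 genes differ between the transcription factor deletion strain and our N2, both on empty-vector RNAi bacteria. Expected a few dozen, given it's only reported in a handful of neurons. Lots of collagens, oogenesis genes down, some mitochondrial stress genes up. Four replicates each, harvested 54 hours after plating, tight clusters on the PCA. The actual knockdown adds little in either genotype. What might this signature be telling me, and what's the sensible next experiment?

Most likely your mutant is a few hours behind N2. At 54 hours, assuming 20°C, worms are near the L4 to adult transition, when collagens swing sharply and oogenesis genes switch on. A small, consistent delay can give 1,400 differences and tight clusters. The mitochondrial signal could reflect a real defect that slows growth, caused by either the deletion or a background mutation.

Before sequencing more, estimate each sample's age from your counts with RAPToR, and check how well normal development over that interval predicts your fold changes. Simply adding age as a covariate won't rescue this if it tracks genotype completely. Also stage both strains by vulval morphology every two hours from about 44 to 58 hours, longer if needed. Do this on both OP50 and empty-vector HT115, since a background mutation can be nearly silent on OP50 yet slow growth on HT115. Start from bleached eggs, as a little OP50 can mask it.

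If there is a delay, repeat with each strain harvested at the same landmark, ideally with a flanking time point on either side. Outcross first if needed, recheck growth on HT115, and include a second allele or rescue line. If an independent null grows normally there, suspect your stock's background and switch alleles. If the stages already match, those strains become the key test, and an hsp-6 reporter will help you follow the mitochondrial response, which neurons can trigger throughout the body.

The weak knockdown effect says little yet if its target is neuronal, because most neurons resist feeding RNAi. Whole worms also dilute signals from a few cells, so finding direct targets may take sorted neurons.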